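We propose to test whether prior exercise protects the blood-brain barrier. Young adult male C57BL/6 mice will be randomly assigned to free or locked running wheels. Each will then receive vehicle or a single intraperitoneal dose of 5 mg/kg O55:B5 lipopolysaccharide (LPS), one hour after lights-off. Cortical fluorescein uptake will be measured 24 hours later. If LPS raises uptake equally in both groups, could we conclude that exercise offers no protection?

Reviewers often object that healthier mice choose to run, but random assignment answers that.

My concern is that the design gets its signal from one severe insult, and can only record it in animals that last until the next day. Where the severity needed for an effect overlaps the severity that kills, death decides who is measured. Groups that really differ can then look alike, because the more vulnerable one loses its worst cases.

A single 5 mg/kg dose can fall in that overlap. If the leakiest sedentary mice die, their group's mean will drop toward the runners', and real protection could be dismissed. Equal uptake would therefore not justify the conclusion. Retreating to 3 mg/kg may not help, because that can leave almost no leak for exercise to reduce.

I recommend replacing the large injection with 2 mg/kg on two successive nights, at the hour already proposed, using one LPS lot. Measure uptake 24 hours after the second dose, and monitor weight and humane endpoints throughout. This schedule can give reproducible leak with hardly any mortality. Its advantage is unexplained, the supporting evidence is thin, and other groups' findings are mixed. The proposal should therefore begin with a small test in sedentary mice, requiring both survival and clear separation from vehicle after the two doses.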